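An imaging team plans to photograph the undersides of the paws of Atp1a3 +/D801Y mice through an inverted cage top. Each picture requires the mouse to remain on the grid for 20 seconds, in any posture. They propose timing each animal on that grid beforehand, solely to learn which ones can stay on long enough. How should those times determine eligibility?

A hang time is the interval during which any combination of holds keeps a mouse attached. Trouble arises when that interval is used to infer normal motor function, since D801Y mice on C57BL/6NCrl can match wild types on a grid yet fall much sooner from a rod.

Here, staying attached is itself the requirement. A second gained with a hooked paw or wrapped tail counts as much as any other, so the measurement answers the question directly. Time each mouse over padding, and accept those that stay on for at least 20 seconds.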